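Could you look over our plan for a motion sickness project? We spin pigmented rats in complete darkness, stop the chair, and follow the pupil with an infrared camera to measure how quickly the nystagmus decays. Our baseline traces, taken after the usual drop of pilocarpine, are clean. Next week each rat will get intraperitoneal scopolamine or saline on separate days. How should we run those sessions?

Change the eye drops first. Pilocarpine contracts the iris sphincter through muscarinic receptors, which scopolamine blocks, so on drug days the pupil may be too wide to track. Extra pilocarpine would compete at the same receptors and risk systemic effects. Weaken the opposing dilator too by adding brimonidine 0.2%/timolol 0.5% drops. Brimonidine reduces the noradrenaline release that drives that muscle.

Give both preparations on saline days as well, and repeat your baselines with them. Otherwise, a change in decay could come from either the drops or the injection.

The approach rests on reported experience in mice, so pilot it in scopolamine-treated rats in darkness. An unvalidated starting schedule, borrowed from mice, is 1–2 μL of brimonidine/timolol at injection and a similar volume of 1–2% pilocarpine five minutes later. Wick away the excess each time, wait about 15 minutes, and record. Settle on the smallest dose that keeps tracking intact.

Correct your calibration for pupil diameter. Because brimonidine can sedate and timolol can slow the heart, watch alertness and temperature, and compare saline-day nystagmus with and without the added drops.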